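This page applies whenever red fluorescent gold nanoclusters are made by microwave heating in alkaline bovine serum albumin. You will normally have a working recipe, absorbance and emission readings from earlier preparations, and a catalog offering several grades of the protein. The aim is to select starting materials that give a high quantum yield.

1. Buy albumin that is at least 98% pure, since purity has the greatest influence.
2. Prefer a non-defatted grade for unsupplemented work, because stripping out fatty acids slightly dims the product.
3. To maximize yield, give pure defatted albumin six equivalents of palmitic acid (23 mg per gram of protein), dissolved in ethanol. This adds about a quarter to its yield, whether done before or just after synthesis.
4. Confirm the benefit against an equally old portion given only ethanol, because support for it is limited to one recipe and supplier.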